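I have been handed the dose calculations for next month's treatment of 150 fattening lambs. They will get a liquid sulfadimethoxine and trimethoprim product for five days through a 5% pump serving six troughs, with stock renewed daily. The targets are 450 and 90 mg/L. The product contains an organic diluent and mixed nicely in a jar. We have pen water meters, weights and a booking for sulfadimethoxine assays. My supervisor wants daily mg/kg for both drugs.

I could divide the sulfadimethoxine results by five, but that assumes the drugs travel together. Trimethoprim can arrive at around a twentieth of target while the sulfonamide looks fine, probably because it precipitates. The jar and the diluent prove little, since the shortfall can precede any visible deposit. Above all, then, I need to book trimethoprim assays on trough water.

First I'll work out the stock. Dividing the targets by 0.05 gives 9 g/L of sulfadimethoxine and 1.8 g/L of trimethoprim. Published solubility can flag the risk, but delivery may be below even what a saturated stock would supply.

Next I'll hold a trial stock in the farm's water, at shed temperature, and test it over the full 24 hours.

During treatment I'll have both drugs measured in the stock and the near, middle and far troughs, before every renewal and about 1, 4, 8 and 12 hours after it.

Recovery is each result divided by its target. Two low values early on would suggest filling lines, which can take 12 hours. Trimethoprim staying low alone would mean selective loss, and comparing stock with troughs should show me where.

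For each drug's daily dose, I'll add up trough mg/L times L/kg drunk across the intervals. If I can't get the second assay, I'll write "not determined" and footnote the nominal dose, warning that delivery may have been far lower. I won't borrow a correction factor, because the evidence covers just one product and water system.

I'll look for deposits daily, flush at the end and keep sampling, since trimethoprim can linger for three days or more.

If recovery is poor, I'll try weaker stock at 10%, or another formulation, and assay again. Before crediting both drugs with any benefit I'll also want plasma, because oral trimethoprim barely reaches the blood of weaned lambs.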